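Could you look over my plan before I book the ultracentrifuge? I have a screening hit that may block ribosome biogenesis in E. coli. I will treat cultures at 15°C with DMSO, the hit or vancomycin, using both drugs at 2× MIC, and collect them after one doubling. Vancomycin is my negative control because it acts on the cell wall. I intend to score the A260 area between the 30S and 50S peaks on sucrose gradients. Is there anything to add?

Your negative control may score positive. That long in vancomycin at 15°C can yield a particle around 40S, just where real 50S precursors run. Lysis is an unproven explanation and the evidence is sparse, so let your own control show whether a peak forms and how large it is. Area alone cannot identify a precursor.

1. Add [14C]-uridine at dosing and harvest at roughly 1%, 15% and 100% of a doubling. Read counts as well as absorbance. Treat anything that appears only late as possible damage.
2. Follow culture turbidity and RNA in the medium. Once you see lysis or a vancomycin peak, use the preceding harvests.
3. Test the extra fractions for unprocessed rRNA by primer extension and for assembly factors by mass spectrometry, against matching DMSO fractions.
4. Remove the drug and chase for three hours with a 1000-fold excess of unlabeled uridine, alongside a DMSO chase. Productive precursors will pass their label into mature ribosomes.

Also include tetracycline at every harvest and confirm that your hit spares translation, since a shortage of ribosomal proteins can stall assembly indirectly.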